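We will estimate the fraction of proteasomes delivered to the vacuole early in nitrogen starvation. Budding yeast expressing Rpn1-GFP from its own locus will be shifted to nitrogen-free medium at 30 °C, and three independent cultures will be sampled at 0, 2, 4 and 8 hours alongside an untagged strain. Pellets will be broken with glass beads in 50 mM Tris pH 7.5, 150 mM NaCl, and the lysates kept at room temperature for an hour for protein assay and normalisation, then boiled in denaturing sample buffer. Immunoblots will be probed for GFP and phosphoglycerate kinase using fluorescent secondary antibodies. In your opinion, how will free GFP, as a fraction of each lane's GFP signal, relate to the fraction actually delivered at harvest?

Free GFP measures delivery only if the fusion is cleaved inside the vacuole and nowhere else. Bead beating ruptures vacuoles, and these lysates then stand for an hour at room temperature without inhibitors or denaturant. Released proteases, particularly proteinase B, can clip GFP from Rpn1 that was still nuclear or cytosolic at harvest, giving essentially the same band.

Starvation increases these proteases, so the artefact should grow over the time course and mimic the expected result. Subtracting the zero-hour value will not remove it, and replicates will reproduce it. Phosphoglycerate kinase is fairly stable and may look normal, while the untagged strain checks only antibody specificity. Early in starvation, when true delivery is modest, cleavage in the tube could supply much of the band.

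Stop the cultures with trichloroacetic acid, extract into hot SDS buffer, and measure protein afterwards with a detergent-compatible assay. As written, the free GFP fraction will probably overestimate delivery at harvest, increasingly so in the starved samples, by an amount these blots cannot reveal.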